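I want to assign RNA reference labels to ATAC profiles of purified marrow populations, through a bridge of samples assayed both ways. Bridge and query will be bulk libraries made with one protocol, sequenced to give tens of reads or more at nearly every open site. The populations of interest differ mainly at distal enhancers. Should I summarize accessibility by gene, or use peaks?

Best answer: Protocol differences often trouble such transfers, but your bridge and query share one method.

The choice resembles one where many fine features lose to a few pooled ones. In single-cell marrow data, gene activity scores tend to transfer labels through a bridge more accurately than peaks, probably because most peaks go unseen in each cell and pooling compensates.

That explanation requires sparse profiles, and yours will have reads at practically every open site. There are hardly any chance zeros for pooling to repair, while counting only genes and promoters would discard the distal sites that distinguish your populations.

Use peaks. Count one common peak set in bridge and query, normalize both alike, and run the transfer as usual.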